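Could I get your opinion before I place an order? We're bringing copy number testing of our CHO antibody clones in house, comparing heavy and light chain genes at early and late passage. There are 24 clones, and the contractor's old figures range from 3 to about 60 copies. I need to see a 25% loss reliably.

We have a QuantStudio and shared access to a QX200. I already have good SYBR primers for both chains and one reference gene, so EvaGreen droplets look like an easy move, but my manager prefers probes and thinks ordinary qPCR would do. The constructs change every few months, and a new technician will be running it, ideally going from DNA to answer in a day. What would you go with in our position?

I'd order probes and use the QX200. A 25% loss is only 0.4 qPCR cycles, which is hard to call reliably, and duplex probes cancel loading errors for your new technician.

1. Target the heavy and light constant regions so the assays survive construct changes, checking codon usage. Your existing primers may suit.
2. Duplex each FAM target with a HEX reference. Check that reference against a second locus at both passages, since CHO karyotypes drift.
3. Digest in the reaction to separate tandem copies, sparing the amplicons. Allow 15 minutes at 37 °C before making droplets, as some enzymes may cut poorly in supermix at room temperature. Check once that a high-copy clone reads the same when predigested.
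4. Load about 20 ng for low-copy clones and 3 ng for the highest to avoid saturation.
5. Run paired passages together in duplicate, allowing about ten clones per plate and day.

EvaGreen wins only if the target sequences themselves keep changing.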